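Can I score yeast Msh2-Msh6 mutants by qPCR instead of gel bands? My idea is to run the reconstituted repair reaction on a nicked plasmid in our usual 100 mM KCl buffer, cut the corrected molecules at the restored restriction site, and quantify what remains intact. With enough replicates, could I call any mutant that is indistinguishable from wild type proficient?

Not from that buffer alone, because no detector can measure a defect the reaction doesn't express. Msh2-Msh6-S1036P really does repair fully at 100 mM KCl. At 140 mM, unlike wild type, it activates Mlh1-Pms1 poorly and repairs less. How far this extends beyond that single mutant is unknown. Spend some replicates on mutant and wild type at both concentrations, counting the KCl your proteins bring in, and measure nicking at both by denaturing gel and Southern blot. Call a mutant proficient only if it keeps up throughout, and specify those salt conditions.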